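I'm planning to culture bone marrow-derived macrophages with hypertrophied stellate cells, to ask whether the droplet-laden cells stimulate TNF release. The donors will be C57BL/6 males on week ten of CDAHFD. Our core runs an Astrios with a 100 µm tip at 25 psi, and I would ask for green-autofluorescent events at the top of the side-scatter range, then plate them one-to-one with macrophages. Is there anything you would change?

A quick TNF result could credit droplet-laden cells with a response to something else. Your gate will deliver mainly opaque cells without distinct droplets, quite possibly dead ones, that are nevertheless bright green. Roughly a quarter will be intact, whereas medium side scatter gives roughly half. Run a small trial sort of both bands and count intact cells by phase contrast with trypan blue. Base your plating ratio on that count, remembering that many opaque cells will remain. Use the medium band provided it is plainly better, and all bright events if it isn't.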